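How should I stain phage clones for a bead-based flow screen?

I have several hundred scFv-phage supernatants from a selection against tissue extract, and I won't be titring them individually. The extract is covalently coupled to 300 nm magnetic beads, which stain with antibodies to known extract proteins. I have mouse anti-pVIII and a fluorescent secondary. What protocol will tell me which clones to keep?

Most people would first wash off unbound phage and then add antibody. However, some phage stick nonspecifically and get stained too, so a high producer can pass for a binder. Add the antibody before any wash instead. Free phage probably soak up the excess, keeping background lower and steadier across titres, although that explanation is untested.

Incubate 100 µL of supernatant with 40 µL of beads (about 200 ng protein) overnight at 4°C. Add anti-pVIII straight in at 1 µg/mL and shake for an hour at room temperature. Only then spin (8,000 × g, 10 minutes), wash once in PBS and stain with secondary at about 4 µg/mL. Divide the geometric mean of 10,000 events by the average for scFv-free phage across your expected titres. Two is a workable, arbitrary cutoff.

The evidence comes from one system, so first run those control dilutions with and without the early wash, and choose the flattest, least variable background. Include a known binder to check that enough signal survives. Titre and sequence the hits, then confirm them on sections.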